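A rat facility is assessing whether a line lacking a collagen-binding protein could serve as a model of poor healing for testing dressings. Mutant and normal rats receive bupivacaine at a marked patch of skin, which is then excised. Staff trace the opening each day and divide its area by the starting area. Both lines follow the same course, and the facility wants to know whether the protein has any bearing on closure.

Let W be normal rats' mean fraction open over days 0–5, and W + G the mutants'. Bupivacaine can slow closure for days, adding a and b respectively, without changing the finishing day. The observed gap becomes G + b − a. Shared dosing does not guarantee a = b, so overlap cannot establish G = 0.

Therefore, randomise both lines to saline or drug, all with alternative veterinary analgesia. Saline gives G, and subtracting the drug gap gives a − b. Evidence is mixed and this masking comes from mice, so check in rats whether a and a − b are both positive.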